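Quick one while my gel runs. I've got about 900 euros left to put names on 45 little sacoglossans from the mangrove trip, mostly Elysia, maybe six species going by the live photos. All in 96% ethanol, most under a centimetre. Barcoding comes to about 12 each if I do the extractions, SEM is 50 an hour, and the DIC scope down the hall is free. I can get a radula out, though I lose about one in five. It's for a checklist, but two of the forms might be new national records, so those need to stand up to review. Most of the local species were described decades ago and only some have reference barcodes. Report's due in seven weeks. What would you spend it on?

I'd barcode all 45 (€540), book four hours of SEM (€200) and keep €160 for repeats. Barcodes catch lookalikes your photos miss, but with patchy references, the names will rest on matching anatomy to the original descriptions, mostly on the free DIC.

1. In week one, photograph the preserved animals, extract from a tail snip and send COI for sequencing, both directions for the possible records. Keep heads and dorsal surfaces intact.
2. In weeks two and three, gather the descriptions and practise on common forms. To cut losses, digest the whole buccal mass in 10% KOH in a cavity slide and rinse by changing the liquid around the radula.
3. In week four, repeat failed PCRs and examine two or three radulae per genetic cluster, in water so you can recover them.
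4. In week five, use the SEM on two radulae per possible record, since fine denticles can escape DIC. Book it now. If a name depends on the teeth being smooth, check along both limbs, as one Elysia radula can carry both smooth and denticulate teeth.
5. Use the last fortnight to write and deposit vouchers, ideally including an undissected animal for each record.

If either record is a singleton, get experienced help with the dissection. If €12 covers only one read, barcode three per common form plus all the candidates, and put the savings into reverse reads. Treat GenBank names cautiously, and use "cf." where the evidence falls short.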